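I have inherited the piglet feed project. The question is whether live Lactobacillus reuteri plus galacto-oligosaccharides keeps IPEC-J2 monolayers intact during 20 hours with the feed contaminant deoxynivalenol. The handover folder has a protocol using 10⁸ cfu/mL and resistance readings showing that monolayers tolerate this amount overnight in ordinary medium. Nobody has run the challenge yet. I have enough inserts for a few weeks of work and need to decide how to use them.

First I will titrate the inoculum with deoxynivalenol present, expecting to work nearer 10⁵ than 10⁸ cfu/mL. Lactobacilli given a usable oligosaccharide can multiply a thousandfold overnight. Heavy inocula reach high density without it, which may partly explain why joint protection can disappear above 10⁷. The folder's readings cannot reassure me, since an overdosed monolayer can look healthy until challenged.

I'll wash off the broth and apply tenfold steps from 10³ to 10⁸ directly to the cells, two hours before challenge. Each step gets wells with and without oligosaccharides, at a concentration that barely protects alone. I also need oligosaccharide-only, challenge-only and untreated wells.

For each well, R is final resistance divided by baseline, and benefit is R minus the challenge-only R. I'll choose the inoculum where the combination's benefit most exceeds the two separate benefits added together. Yellow medium won't disqualify it, because protective cultures can reach pH 5.

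The evidence for 10⁵ is narrow, and this pairing may not work. I'll extend the range if an end dose wins and repeat independently.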